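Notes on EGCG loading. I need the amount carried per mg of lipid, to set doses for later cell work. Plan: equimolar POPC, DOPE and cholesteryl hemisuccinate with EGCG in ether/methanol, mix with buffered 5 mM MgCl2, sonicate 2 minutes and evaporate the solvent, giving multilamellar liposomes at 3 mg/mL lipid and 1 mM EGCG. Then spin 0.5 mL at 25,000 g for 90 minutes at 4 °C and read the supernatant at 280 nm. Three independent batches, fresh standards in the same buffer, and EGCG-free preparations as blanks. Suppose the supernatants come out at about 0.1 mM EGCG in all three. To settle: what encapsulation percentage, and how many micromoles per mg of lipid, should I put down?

Mass balance: each 0.5 mL sample contains 0.50 µmol EGCG and 1.5 mg lipid. Free EGCG at 0.1 mM accounts for about 0.05 µmol, leaving 0.45 µmol with the liposomes.

Could liposomes left in the supernatant be inflating the free figure? Two minutes of sonication might suggest small vesicles, but that step disperses the solvent and buffer before the liposomes form. The product is multilamellar and should pellet well in 90 minutes at 25,000 g, with Mg2+ tending to help by aggregating the negatively charged vesicles.

The result also limits the possible error. Only 10% of the EGCG is in the supernatant, so even if all of that were in stray liposomes, loading would rise only from 0.30 to 0.33 µmol/mg. If a more plausible few percent of the liposomes stayed up, encapsulation would be low by a few points. Neither would alter the choice of cell doses, so the spin can stay as planned.

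Encapsulation is (1.0 − 0.1)/1.0 = 90%, and loading is 0.45 µmol/1.5 mg = 0.30 µmol/mg. At 458 g/mol, that is about 0.14 mg EGCG per mg lipid. For dosing, 10 µM liposomal EGCG corresponds to about 33 µg/mL lipid.

Put down **about 90% encapsulation and 0.30 µmol EGCG per mg of input lipid**, as the mean of three batches with their standard deviation.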